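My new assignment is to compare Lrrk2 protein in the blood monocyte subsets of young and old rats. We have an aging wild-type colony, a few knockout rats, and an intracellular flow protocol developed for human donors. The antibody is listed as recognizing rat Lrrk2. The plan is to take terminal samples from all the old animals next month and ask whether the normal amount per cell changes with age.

What catches my eye is that a human protocol is about to be used on animals that took many months to age. Recognizing rat Lrrk2 does not establish that the antibody can resolve the amount in a rat monocyte. Conjugated c41-2 recognizes mouse Lrrk2, yet wild-type mouse spleen cells hold so little that they are indistinguishable from knockouts. I cannot tell from that how rat blood will behave. If both ages sat at background, though, I would have lost the colony without learning whether age matters.

So I will do a small run first. I need blood from two or three wild types and two or three knockouts, including survival bleeds from old animals if possible, since the signal could depend on age. I also need a positive control with plenty of protein, such as cells transfected with rat Lrrk2. I will fix, permeabilize and stain everything together across an antibody titration, then compare genotypes within each live monocyte gate.

If wild types separate clearly from knockouts, I can keep the design. I will include knockouts in each run, matched for age, and calculate each subset's signal as its wild-type median minus its knockout median.

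If nothing stains, including the transfected cells, I will troubleshoot the procedure before concluding anything about abundance.

If only the transfected cells stain, I will try immunoblotting purified monocytes, with knockout lysate to identify the band. In mice, one can switch to WT-Lrrk2 BAC animals and subtract knockout background, but those results describe overexpression. My question concerns normal amounts during aging, so I would not look for an equivalent rat.

I am scheduling the pilot for this week and leaving the terminal collection unbooked until I have a readout that distinguishes wild type from knockout.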